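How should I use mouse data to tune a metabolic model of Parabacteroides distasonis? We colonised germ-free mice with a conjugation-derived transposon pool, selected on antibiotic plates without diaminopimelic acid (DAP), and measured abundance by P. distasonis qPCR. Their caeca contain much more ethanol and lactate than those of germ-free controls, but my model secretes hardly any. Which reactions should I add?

Add none until you know whose products those are. Your E. coli conjugation donor can survive antibiotic plates without DAP, colonise germ-free mice and make both compounds, all unseen by P. distasonis qPCR. Plate the inoculum in air with and without DAP. Even if nothing grows, test caecal DNA by shotgun profiling or E. coli qPCR, alongside blanks, germ-free samples and a donor spike. Confirm positives through culture and donor-specific markers. If donor is present, your measurements describe two species, so fit the model to new data from mice given pure P. distasonis.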